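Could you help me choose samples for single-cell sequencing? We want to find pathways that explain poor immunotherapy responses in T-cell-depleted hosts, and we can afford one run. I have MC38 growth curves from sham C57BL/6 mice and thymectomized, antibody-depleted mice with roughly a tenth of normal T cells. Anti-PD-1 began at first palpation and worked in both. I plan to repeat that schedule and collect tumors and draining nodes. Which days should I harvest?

Hold the sequencing until you have conditions in which the hosts respond differently. Residual T cells can apparently control very small MC38 tumors after blockade, so your present schedule would profile two successful responses.

**Find the setting first.** Compare anti-PD-1 alone with isotype in both hosts across several starting sizes, including 100–200 mm³. Whether tumors that large respond in normal mice varies between laboratories, and only your own pilot will settle it for you. If the hosts separate, sequence under those conditions.

**Otherwise, pilot chemoradiotherapy before blockade.** The likely effect is antigen release, which makes nodal T-cell expansion limiting and leaves severely depleted mice without the benefit that shams obtain. This rests on little evidence and may not transfer.

1. Inject 200 µg anti-Thy1.2 intraperitoneally one week before thymectomy. Rest the mice for six weeks and recheck their counts against shams.
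2. Seed the thigh subcutaneously with 100,000 MC38 cells.
3. When length × width²/2 reaches 100–150 mm³, randomize both hosts to anti-PD-1 or isotype.
4. On that day, day 0, treat everyone with 12 Gy to the tumor, shielding the body, and 4 mg/kg intraperitoneal cisplatin.
5. Dose the antibodies intraperitoneally at 10 mg/kg on days 2, 5 and 8.
6. Record volumes three times weekly to the humane endpoint, and test the host × treatment × time interaction in a mixed model of log volume.

Proceed if chemoradiotherapy only delays sham tumors, antibody clearly adds to that delay, and depleted mice gain less. No sham benefit makes the setting uninformative, while equal benefit calls for a harder one.

**Then harvest separate mice on days 6, 9 and 12.** Run counting-bead cytometry alongside sequencing, because nodal CD44-positive, PD-1-positive CD8 cells can fall in number while their proportion holds. Split tumor CD8 cells by PD-1 expression, since negative bystanders can keep the total looking normal.

Report all the settings you tested. Pathways found with this regimen will describe blockade after chemoradiotherapy.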